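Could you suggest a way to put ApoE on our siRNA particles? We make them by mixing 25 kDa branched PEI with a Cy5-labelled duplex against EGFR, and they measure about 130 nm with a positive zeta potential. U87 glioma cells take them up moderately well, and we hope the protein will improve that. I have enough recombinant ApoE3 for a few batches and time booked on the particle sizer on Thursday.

Most people would precoat with polysorbate 80, which anchors ApoE on solid nanoparticles. Skip that step. On polyplexes it can abolish uptake even though more ApoE binds and size and charge look normal, so Thursday's measurements could not warn you.

Instead, let the complexes form for 30 minutes in 10 mM HEPES, pH 7.2, add ApoE directly to 12.5 µg/mL, and leave them for an hour at room temperature. Compare uptake and knockdown with uncoated complexes, since the evidence is narrow. Expect a small uptake gain with PEI and more with a hydrophobic polymer.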